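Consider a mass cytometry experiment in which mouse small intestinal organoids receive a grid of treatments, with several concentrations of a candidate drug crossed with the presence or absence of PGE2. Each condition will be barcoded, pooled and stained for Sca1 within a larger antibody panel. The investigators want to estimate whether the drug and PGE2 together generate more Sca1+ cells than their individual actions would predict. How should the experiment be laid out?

Most people would grow the organoids to Day 3 for plentiful cells, apply the grid, and trust it if PGE2 worked. To see the gap, write the Sca1+ fraction at culture age t as

F = baseline(t) + a(t)D + b(t)P + k(t)DP,

where D and P equal 1 when drug or PGE2 is present, and 0 otherwise. Enhancement means k > 0.

The PGE2 control has D = 0, so it tests b and never k. These terms depend on age differently. PGE2 induces on Days 1 and 3, more strongly early, but 500 µM melatonin enhances on Day 1 and not Day 3. Barcoding cannot recover an interaction that never occurred, and an untested drug might be similarly restricted.

Therefore, begin pretreatment on Day 1, seeding extra wells for yield, and follow with 500 nM PGE2. Include melatonin as a reference. For each concentration, calculate k = F(both) − F(drug) − F(PGE2) + F(vehicle), using wells of one age so the other terms cancel. Keep the candidate if k is reproducibly positive, and trust a negative only when Day 1 melatonin enhances.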